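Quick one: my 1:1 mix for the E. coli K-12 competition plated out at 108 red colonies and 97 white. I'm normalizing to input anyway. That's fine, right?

Yes, that's fine. A count of 108 to 97 is well within sampling noise of 1:1, so use the measured red to white ratio of 1.11 as your input and carry on.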